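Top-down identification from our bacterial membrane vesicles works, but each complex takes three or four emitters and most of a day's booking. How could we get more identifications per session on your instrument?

I'd first make each emitter last longer, since every change costs spray time and retuning.

1. Try 5% (v/v) glycerol in 500 mM ammonium acetate, replacing any stronger supercharger. Crowded vesicles tend to aggregate, and glycerol stabilises them while supercharging enough to release complexes. The best dose may vary, so check spray lifetime and resolved species against your current buffer.
2. Spin the vesicles at about 10,000 g for five minutes before loading, and use the lowest stable spray voltage.
3. Run bottom-up proteomics on the preparation beforehand. With a shortlist, intact subunit masses and a few good fragments often suffice.
4. Survey once, then queue all targets on the same emitter, using one or two strong charge states and three collision energies each.
5. Search as you acquire, and move on once the identification is secure.

If weak signal is the real limit, enrich the membranes on a sucrose gradient, since doubling the signal can cut averaging about fourfold. For stubborn targets, identify subunits by denaturing LC-MS and reserve native time for stoichiometry.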